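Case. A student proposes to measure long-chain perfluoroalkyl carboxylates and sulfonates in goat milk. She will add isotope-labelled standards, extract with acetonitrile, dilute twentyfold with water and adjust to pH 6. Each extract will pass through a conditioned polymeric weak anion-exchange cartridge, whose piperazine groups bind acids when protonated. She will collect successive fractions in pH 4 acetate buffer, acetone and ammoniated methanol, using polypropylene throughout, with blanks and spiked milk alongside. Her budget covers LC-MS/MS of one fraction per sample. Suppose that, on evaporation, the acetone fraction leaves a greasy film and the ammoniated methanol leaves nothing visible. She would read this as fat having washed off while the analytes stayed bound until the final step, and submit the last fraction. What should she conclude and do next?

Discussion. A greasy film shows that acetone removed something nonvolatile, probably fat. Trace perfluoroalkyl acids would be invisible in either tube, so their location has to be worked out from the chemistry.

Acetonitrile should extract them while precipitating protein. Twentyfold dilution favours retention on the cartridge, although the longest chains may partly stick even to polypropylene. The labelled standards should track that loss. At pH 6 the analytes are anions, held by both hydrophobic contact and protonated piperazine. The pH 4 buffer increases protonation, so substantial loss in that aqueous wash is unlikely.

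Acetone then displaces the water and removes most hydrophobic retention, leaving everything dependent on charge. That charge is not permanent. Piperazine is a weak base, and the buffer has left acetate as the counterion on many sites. The question is therefore whether anything in this wash can release the analytes from their sites. An anion leaves an exchanger when another anion replaces it or when its site is neutralised. Plain acetone brings neither salt nor base. Some acetate sites may revert to free amine and acetic acid as the water clears, but perfluoroalkyl anions are far too weakly basic to take a proton back in that way. Sites outnumber these trace analytes by many orders of magnitude, so even a modest charged share is ample, and a solvent less polar than water strengthens ion pairing.

The deciding fact is that she is using a conventional polymeric weak anion-exchange cartridge, acidified just before the wash. It is designed to hold strong acids while organic solvent removes neutral material such as fat. Ammoniated methanol then supplies excess base, a counterion and an organic solvent together, releasing both carboxylates and sulfonates.

Her reading is sound, although it rests on this chemistry and not on the appearance of the tubes. The analytes should be in the final fraction, where no visible residue is expected. She should redissolve and submit the ammoniated methanol fractions with the blanks and spiked milk, whose results and labelled-standard signals will document recovery in the usual way.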